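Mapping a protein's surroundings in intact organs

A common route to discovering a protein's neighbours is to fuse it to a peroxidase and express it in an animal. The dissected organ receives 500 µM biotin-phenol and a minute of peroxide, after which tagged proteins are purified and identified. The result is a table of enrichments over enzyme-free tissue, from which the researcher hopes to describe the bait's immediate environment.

A quick reading of this table could mistake distant matrix proteins for close neighbours. Although the labelling radius is often quoted as 20–300 nm, biotin in tissue can peak several micrometres from the enzyme. The likely reason is that radicals saturate nearby sites and diffuse to matrix offering many more. Such proteins are truly enriched over the enzyme-free control.

The remedy is to generate fewer radicals and judge the outcome by microscopy. Using a bait well separated from matrix, visualise bait and biotin at all depths. Step the substrate down from 500 µM to around 10 µM at fixed reaction time, or curtail the reaction to about 15 seconds. In each cell, divide background-subtracted biotin intensity at the bait by background-subtracted intensity at the matrix. Proceed to proteomics when this ratio is high, the peaks coincide and detection is reproducible.

Every compartment and preparation requires its own series. Evidence for this approach is confined to small-scale HRP imaging, so always inspect the final conditions in the organ being studied.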